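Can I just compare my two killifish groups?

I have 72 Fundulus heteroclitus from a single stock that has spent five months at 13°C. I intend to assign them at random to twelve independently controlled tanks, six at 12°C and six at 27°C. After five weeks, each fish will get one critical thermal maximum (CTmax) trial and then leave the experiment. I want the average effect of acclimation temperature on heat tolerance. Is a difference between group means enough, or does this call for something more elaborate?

Compare the two groups directly, just as you propose.

Extra work is needed when a cold measurement comes after warm acclimation and testing. In your species, fish that go through that sequence have a CTmax around 1°C higher than fish tested cold first, even after a month in the cold. The warm values show no detectable difference between orders. Anyone who runs the same fish through both temperatures and pools the two orders therefore mixes a schedule effect into the acclimation response, and ought to check the schedule against matched fish kept cold.

Your cold fish, however, go from months in cool water straight to 12°C and their only trial. They have no recent warm acclimation or test behind them. Both groups also share a holding history, and random assignment keeps that history from being confounded with treatment.

Here is how I would run it.

1. Randomize six fish to each tank, and intersperse the cold and warm tanks around the room.
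2. Bring the tanks gradually to their targets and hold them there for your five weeks, with matching salinity and day length.
3. Test both treatments over the same days, alternating between them. Keep the fasting period, heating rate and loss-of-equilibrium criterion the same.
4. Average CTmax within each tank, since the tank is the unit that receives the temperature.
5. Subtract the mean of the six cold tank averages from the mean of the six warm ones. The standard error is √(s²warm/6 + s²cold/6), where each s is the standard deviation among tank averages. Multiply it by the Welch t value to get the half-width of a 95% confidence interval.
6. Describe the holding conditions and acclimation time in your methods.

Keep the design as it stands, and report that difference as the average effect of five weeks at 27°C compared with 12°C.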